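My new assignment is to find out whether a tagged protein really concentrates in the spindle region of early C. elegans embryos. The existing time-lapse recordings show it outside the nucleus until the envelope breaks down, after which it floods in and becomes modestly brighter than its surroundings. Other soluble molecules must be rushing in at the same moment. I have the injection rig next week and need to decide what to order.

My instinct is to buy dextran of matching size, but dextran becomes enriched in worm spindles, on much the same schedule whatever its size. A baseline enriched f-fold would make my answer f-fold too small.

The polymer therefore comes first. I'll order nonreactive, red-labeled polyethylene glycol (PEG), large enough to stay outside intact nuclei. Its neutrality hasn't been widely tested, so I'll inject it alone and look for a final spindle-to-cytoplasm ratio near one. If it passes, I'll image both together and divide the protein's ratio by PEG's once PEG stops rising.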